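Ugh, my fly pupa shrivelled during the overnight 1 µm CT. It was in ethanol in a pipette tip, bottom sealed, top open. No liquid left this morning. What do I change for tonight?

Seal the top as well, because the ethanol evaporated and the pupa dried out. Use a fresh pupa, as that one is unlikely to recover its shape.

Fill the tip with the same strength ethanol it's stored in, nudge the pupa into the taper until lightly held, and tap out bubbles. Plug the top with dental wax and wrap it tightly in Parafilm. Alternatively, use a capped PCR tube with the trimmed tip wedged inside, if there's clearance from the source.

Mount it now and mark the meniscus, so you can spot a leak and reseal before tonight. Then give it 30 to 60 minutes in the scanner before starting, since thermal drift shows at 1 µm.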